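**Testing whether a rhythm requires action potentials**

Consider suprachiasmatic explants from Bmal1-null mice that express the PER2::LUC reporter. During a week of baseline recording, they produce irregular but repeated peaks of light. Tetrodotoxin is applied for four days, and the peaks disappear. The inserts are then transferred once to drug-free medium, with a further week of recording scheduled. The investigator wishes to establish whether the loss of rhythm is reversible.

Rhythms in Bmal1-null explants arise from coupling between cells, and how readily they return depends on which drug interrupted them. After days in the cAMP pathway inhibitors MDL-12,330A or H-89, these explants usually stay arrhythmic through one medium change, even though wild-type tissue recovers immediately. Those treatments call for a second washout and more recording before suppression is declared persistent.

The drug in this example is tetrodotoxin, after which mutant and wild-type explants both resume cycling promptly. The single transfer is therefore sufficient, and the experiment should proceed as scheduled.

Place each insert in 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin, seal the dish and record at 36 °C. Treat vehicle controls identically. Subtract the slow drift from each trace, locate successive peaks and compare their spacing with that explant's pretreatment intervals. Mutant cycles average roughly 18 hours and vary by several hours, so irregular timing is compatible with full recovery. Repeated peaks resembling the baseline show that the block was reversible, whereas one isolated peak does not.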